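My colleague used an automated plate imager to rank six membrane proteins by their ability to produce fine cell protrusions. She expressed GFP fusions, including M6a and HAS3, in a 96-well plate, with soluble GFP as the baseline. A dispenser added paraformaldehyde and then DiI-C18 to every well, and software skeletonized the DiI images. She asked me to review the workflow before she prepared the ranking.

Segmenting one dye across a plate is customary, but it can penalize the strongest inducers. DiI may leave thin induced tubules partly dark, so the software shortens or misses them mostly in those wells. This evidence is qualitative and limited to one protein, so she should check each construct.

I recommend segmenting GFP, with a GFP-tagged surface membrane protein that induces no tubules as the baseline. Soluble GFP is unsuitable because tubules contain little cytoplasm.

If the software needs a common dye, she can use red fusions and stain fixed cells with 5 µM NBD-C6-sphingomyelin in PBS for 1–3 hours at room temperature, rinsing without detergent. She should divide dye counts by tag counts, and dye lengths by tag lengths for matched tubules. Either ratio falling below one by more than repeat-tracing error disqualifies that staining protocol.

Finally, fixation can shorten protrusions or remove about half, affecting both channels together. She should image the tag in test and baseline wells before and after fixation, and run the plate live if number or length decreases.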